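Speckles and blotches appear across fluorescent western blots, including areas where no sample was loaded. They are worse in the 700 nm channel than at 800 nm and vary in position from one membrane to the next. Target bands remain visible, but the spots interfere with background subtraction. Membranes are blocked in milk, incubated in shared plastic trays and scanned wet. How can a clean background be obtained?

The likeliest source is residue in the shared trays, especially Coomassie, which fluoresces strongly at 700 nm. Undissolved milk and dust come next. Work through these in order:

1. Use dedicated trays that have never held stain. Rinse trays and forceps with methanol and then water, and handle membranes by the edges with powder-free gloves.
2. Dissolve the milk fully, then spin out any particles, or use a filtered commercial blocker. Block for an hour without Tween, which can raise 700 nm background at this stage.
3. Clean the scanner glass with water and then alcohol on a lint-free wipe, and roll out bubbles under the membrane.
4. Spin secondary antibodies for five minutes at top speed to remove aggregates, and use them at about 1:15,000. Wash four times for five minutes in plenty of TBS with 0.1% Tween, then rinse in plain TBS.
5. Use nitrocellulose or low-fluorescence PVDF, keep it evenly wet during incubations, and label only in pencil.

To locate the source quickly, scan the empty glass, then blank membrane pieces given buffer in a new tray, buffer in an old tray, milk in a new tray, or secondary in a new tray. If all are clean, replace the transfer sponges.

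Existing blots may improve with another wash, and median local background subtraction is less affected by stray speckles.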